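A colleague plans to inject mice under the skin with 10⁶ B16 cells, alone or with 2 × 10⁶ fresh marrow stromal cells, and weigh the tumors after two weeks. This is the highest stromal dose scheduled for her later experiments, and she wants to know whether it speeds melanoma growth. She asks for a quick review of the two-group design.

The design fits her question. High doses mislead when the aim is to detect suppression, which appears in B16 at one stromal cell per ten tumor cells and fades by two per tumor cell. Results differ between labs, so anyone with that aim should check both doses against tumor-only controls. She, however, is asking whether her highest dose accelerates growth, and a lower dose cannot answer that. Growth similar to controls is the expectation, and her comparison tests it directly. She should run the two groups as planned.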